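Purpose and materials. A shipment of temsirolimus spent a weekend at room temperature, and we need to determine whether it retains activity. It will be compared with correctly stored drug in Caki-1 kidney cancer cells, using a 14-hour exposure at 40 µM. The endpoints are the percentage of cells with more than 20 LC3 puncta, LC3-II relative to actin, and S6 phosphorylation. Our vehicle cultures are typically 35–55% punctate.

Calibration. The sign of the expected LC3 change will be fixed from at least three independent runs of correctly stored drug, before the shipment is analysed. Their ratios to vehicle will define the acceptance interval. We will not presume an increase, because cells with this much basal autophagy may respond by degrading autophagosomes faster, leaving fewer puncta and a weaker band. That behaviour is documented in only one line, which is why we will calibrate in ours.

Controls. Vehicle and both drug samples will each be run with and without 40 µM chloroquine, at matched density, with a viability check. We will discard runs in which the reference fails or LC3 does not accumulate with chloroquine alone.

Decision. Should the reference deplete LC3, the shipment will be accepted only if both LC3 endpoints fall below vehicle and within the interval, chloroquine blocks the depletion, and drug alone eliminates phospho-S6. An unchanged or increased signal will then trigger quarantine and retesting. Acceptance will demonstrate activity only, as potency would require a dilution series with a phosphorylation readout.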